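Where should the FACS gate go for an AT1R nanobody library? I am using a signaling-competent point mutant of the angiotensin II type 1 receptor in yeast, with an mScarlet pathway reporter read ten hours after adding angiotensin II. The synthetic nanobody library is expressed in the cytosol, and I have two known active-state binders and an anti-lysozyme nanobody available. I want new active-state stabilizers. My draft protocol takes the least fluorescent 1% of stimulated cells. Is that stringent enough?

A reporter read over hours reflects both how much receptor reaches the surface and how well each receptor signals. Below saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor. For AT1R in yeast, the first term can win, apparently because active-state nanobodies chaperone the receptor. Expect agonist-driven output to rise by twofold to more than tenfold, with basal output unchanged. Your dim gate would probably throw away the clones you want.

1. Confirm the direction first. Put both known binders and the anti-lysozyme control in the library vector and titrate angiotensin II for ten hours. Calculate background-subtracted binder-to-control ratios at zero and at maximal agonist. Do not skip this, since binders to the same pocket can inhibit other receptors, such as adenosine A2A.
2. If you see enhancement, collect the bright tail with agonist present. Place the cutoff where benchmark cells are most enriched over controls, then loosen it to keep twofold enhancers. Collect dim cells if the benchmarks inhibit. Anyone without benchmarks should keep both tails separately.
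3. Regrow the bright pool and sort it without agonist, keeping cells at control baseline to remove constitutive activators.
4. Retransform individual clones. A hit has reproducibly higher maximal output and unchanged basal output. About twofold is a sensible starting threshold, adjusted for your control variability.
5. Test chaperoning by fusing a small luciferase fragment to the receptor's extracellular end and anchoring the complementary fragment in the periplasm. Compare cells with and without nanobody. Surface gains should follow signaling gains, and anti-lysozyme should have no effect.
6. Check specificity on an unrelated receptor and conformational preference by an agonist-affinity shift. Brightness proves neither.

The enhancement evidence covers only a few related nanobodies on mutant AT1R, the mechanism is correlational, and the sort is inferred from single clones. The effect may shrink with better trafficking or acute nanobody delivery, so remeasure whenever the construct changes.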